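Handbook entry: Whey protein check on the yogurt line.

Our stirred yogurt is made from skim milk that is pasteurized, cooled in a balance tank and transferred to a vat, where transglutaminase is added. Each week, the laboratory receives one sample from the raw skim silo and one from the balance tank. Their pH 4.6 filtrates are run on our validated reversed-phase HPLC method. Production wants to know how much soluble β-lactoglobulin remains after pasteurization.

1. Check the sampling points. Once transglutaminase has acted, whey peaks can conceal monomer loss, probably through co-eluting cross-linked products, and need confirmation on a gel. Both samples here are drawn before the vat, so those products are absent and HPLC alone is appropriate.

2. Convert the β-lactoglobulin areas to concentrations with the usual standards, correcting for dilution so that the samples are comparable.

3. Report 100 × balance tank concentration/silo concentration as the percentage remaining soluble. Include the method's repeatability so that production can judge small differences.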